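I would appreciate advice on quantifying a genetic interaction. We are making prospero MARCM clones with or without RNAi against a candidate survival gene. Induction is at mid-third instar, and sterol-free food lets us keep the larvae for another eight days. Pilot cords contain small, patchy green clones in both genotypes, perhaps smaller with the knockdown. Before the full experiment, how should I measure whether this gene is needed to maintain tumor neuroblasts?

Count the neuroblasts by Miranda, independently of GFP. About a week after such late induction, prospero cells become quiescent-like and many lose their MARCM label while staying Miranda-positive. Reduced transcription is suspected but unproven. Your green patches may be parts of larger, intact tumors, and a knockdown that merely affected labelling would look like one that affected survival.

1. Use a heat shock mild enough to keep clones apart. Raise uninduced siblings on the same food.
2. Collect both genotypes and their controls on days three and eight. Exclude animals that begin metamorphosis, when most late tumors really do differentiate away.
3. Stain for Miranda, GFP, DNA and phospho-histone H3, and image entire cords.
4. Map the solitary, stereotyped normal neuroblasts in the controls, and exclude those positions. Appearance will not help, because they too become small, extend processes and show nuclear Miranda.
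5. With GFP hidden, trace each contiguous mass of extra Miranda-positive cells through the stack. Count every member, including those with nuclear staining, and record masses per cord. Give totals with and without doubtful cells.
6. Restore GFP, keeping entirely dark masses in the data. Calculate f = GFP-positive cluster neuroblasts / all cluster neuroblasts. Counting green alone misses 1 − f. Measure this for each genotype and day, as there is no universal correction.
7. Score mitoses and cytoplasmic extensions. Fewer mitoses together with extensions support quiescence.
8. Compare how Miranda counts change in each genotype. Stable counts with falling f indicate label loss. A greater fall in counts with RNAi suggests a maintenance defect, which you should follow with direct death and differentiation assays.

The cluster criterion has not been tested by separate lineage tracing, and it overlooks clones with no extra neuroblasts. Before trusting it, make sure that your uninduced siblings lack clusters and that the two counts match in young, fully labelled clones.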